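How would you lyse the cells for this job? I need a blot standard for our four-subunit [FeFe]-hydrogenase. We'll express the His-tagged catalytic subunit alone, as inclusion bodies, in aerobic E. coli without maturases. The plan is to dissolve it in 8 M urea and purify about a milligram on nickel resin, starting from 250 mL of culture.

Insolubility would ordinarily be the concern, but your urea step deals with that, and His tags bind nickel under denaturing conditions.

The convenient choice is a detergent cocktail, which raises the question of whether easy recovery could hide damage. With the assembled, mature enzyme it can. B-PER lysis may deliver purified hydrogenase with almost no activity, which is why active preparations call for sonication under argon with DTT and FMN.

Although the mechanism is unknown, there has to be a working enzyme for any such loss to occur. Your cells won't contain one. Without maturases the active site is never completed, and this lone subunit will already be aggregated.

Go ahead with B-PER, lysozyme and DNase I on the open bench, following the supplier's directions. Spin down and wash the inclusion bodies, dissolve them in urea and load the column.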